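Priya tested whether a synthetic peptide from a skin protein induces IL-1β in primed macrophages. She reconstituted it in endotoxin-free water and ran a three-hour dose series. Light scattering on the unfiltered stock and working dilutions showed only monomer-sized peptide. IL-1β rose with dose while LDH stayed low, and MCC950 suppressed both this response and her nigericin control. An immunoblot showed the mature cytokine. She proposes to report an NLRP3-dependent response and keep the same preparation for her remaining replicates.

Macrophages can release IL-1β through NLRP3 simply because they have engulfed particles. This matters when a hydrophobic peptide fails to dissolve. Synthetic candidalysin in water, for example, can be largely a microparticle suspension, which masks its potency and may create an apparent NLRP3 mechanism. The remedy there is to dissolve the powder in neat DMSO, try about 1 µM and below, and look for particles before interpreting inhibitors. Reports on that effect are not unanimous, so it should be checked for the preparation at hand.

Priya already has that information. Her unfiltered stock and the dilutions given to the cells contained only monomer-sized material. Light scattering is very sensitive to aggregates, so there is no reason to suspect a suspension. Water is a suitable solvent for a peptide that demonstrably dissolves in it, and changing to DMSO would solve nothing.

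She should finish the replicates as planned, with her usual vehicle and nigericin controls. She can report mature IL-1β release that is sensitive to MCC950, consistent with NLRP3 dependence in these cells.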